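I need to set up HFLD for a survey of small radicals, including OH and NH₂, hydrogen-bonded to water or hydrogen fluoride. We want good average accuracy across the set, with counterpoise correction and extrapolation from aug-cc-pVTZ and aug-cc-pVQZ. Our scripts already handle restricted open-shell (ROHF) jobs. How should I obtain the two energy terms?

Basis incompleteness would be most people's first concern, but the extrapolation addresses it.

The easy course is to let the orbitals required for dispersion supply the Hartree–Fock energy too. Spreading a restriction like that costs accuracy wherever the freer description does better. Aromatic radical cations with water are such a case, favouring unrestricted reference energies, perhaps because of spin polarization.

My molecules are small radicals, though. For these, unrestricted, quasi-restricted and ROHF references perform about equally on average, and average performance is what I'm asked for. I have no expected gain to justify rewriting the scripts.

I'll run ROHF on each complex and its fragments, form the counterpoise-corrected interaction energy, and add dispersion from the same orbitals.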